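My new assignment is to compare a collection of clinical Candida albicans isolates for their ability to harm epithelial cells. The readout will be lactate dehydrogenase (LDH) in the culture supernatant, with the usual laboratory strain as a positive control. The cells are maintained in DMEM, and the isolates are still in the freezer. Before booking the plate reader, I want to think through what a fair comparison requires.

LDH escapes when hyphae and their candidalysin breach epithelial membranes, so my readings will reflect what the medium allows the fungus to do. Keeping the cells' DMEM would be convenient. Without serum, though, most vaginal isolates hardly progress beyond germ tubes in it. The laboratory strain is exceptionally filamentous and would reassure me regardless. Serum is no remedy, because it carries LDH and makes even reluctant strains form hyphal clumps.

I'll therefore starve confluent cells overnight in RPMI-1640, then put both cells and yeasts in RPMI lacking serum and phenol red. One yeast per hundred cells, left for 24 hours at 37°C in 5% CO₂, should suffice. After a gentle spin, I'll read the supernatants and take 100 × (isolate − uninfected)/(laboratory strain − uninfected), expecting modest values of around 10–30%.

Support for this comes only from vaginal isolates on A431 cells, so other material would need both media tried side by side. Either way, I want to see hyphae, healthy uninfected wells, and repeatable isolate signals before committing the collection.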